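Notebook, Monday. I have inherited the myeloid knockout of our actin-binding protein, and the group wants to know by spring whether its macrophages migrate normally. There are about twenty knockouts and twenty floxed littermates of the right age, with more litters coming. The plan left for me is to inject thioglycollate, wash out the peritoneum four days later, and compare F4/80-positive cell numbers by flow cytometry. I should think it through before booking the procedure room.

What would equal counts tell me? Near steady state, cell number is influx divided by the per-cell loss rate. If sluggish cells arrive half as fast and leave half as fast, I get a normal number from an abnormal mouse. That cancellation is unproven as a mechanism, but a normal count can coexist with a real defect. I need to provoke exit and also measure movement directly.

First I will pilot our lipopolysaccharide (LPS), since nothing is interpretable unless it clearly lowers control counts. The pilot also gives s, the standard deviation of natural-log counts.

Each mouse gets 1 mL of 4% thioglycollate intraperitoneally. On day 4, I will randomize within genotype to intraperitoneal LPS, 1.25 µg in 250 µL, or PBS. Four hours later I will lavage and obtain absolute counts of live F4/80-positive macrophages, excluding eosinophils. The PBS arms preserve the original comparison.

Retention, R, is the LPS geometric mean over the PBS geometric mean. Fitting log counts against genotype, treatment, and their interaction, then exponentiating the interaction, gives Q = knockout R / control R. Values above 1 suggest impaired exit. For 80% power, I need about 32s²/(ln Q)² mice per arm.

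The transwell happens whatever I find. Using about six LPS-free mice per genotype, I will seed 100,000 macrophages in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 below, and count the undersides at 18 hours. Basal and stimulated migration get separate comparisons, because dividing by baseline could erase general slowness.

I will write "altered" if Q's confidence interval excludes 1 and the transwell agrees. "Normal" requires both assays' intervals to fit within equivalence margins that I set today. Anything else is inconclusive or assay-specific. If they disagree, I will check viability and LPS-induced cytokines, since cells can vanish without emigrating and genotypes can sense LPS differently.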